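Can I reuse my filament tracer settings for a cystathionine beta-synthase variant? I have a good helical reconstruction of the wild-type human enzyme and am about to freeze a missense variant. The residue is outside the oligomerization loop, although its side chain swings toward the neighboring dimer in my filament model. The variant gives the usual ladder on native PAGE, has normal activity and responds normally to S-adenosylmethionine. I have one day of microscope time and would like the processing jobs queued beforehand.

Queue a single-particle job for dimers first. A residue that reorients on assembly belongs to the interface, and altering one can leave you with grids of almost nothing but free dimers. The tracer would pass over them.

Your assays do not exclude this. Dimers of this enzyme catalyze and respond to activator without polymerizing. A gel that collapsed to a dimer band would be informative, but a ladder does not establish long filaments on a grid. Weak contacts may survive electrophoresis and fail on dilution or freezing, though that explanation is untested.

Here is the order I would work in.

1. Look again at the residue in your model, including any backbone contacts it supports.
2. Melt the variant alongside wild type and, if you have one, a nonpolymerizing construct. Subtract the wild-type Tm from the variant's. Since heat relieves this enzyme's autoinhibition, also preheat aliquots across a temperature range, assay them, and compare the temperatures giving half-activation. A drop of several degrees in either measure adds to the warning, but a destabilized domain can produce one too.
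3. Set the blob picker to the dimer's dimensions and extract in a box 1.5–2 times its longest axis. Run a second, larger pick for tetramers. Apply no helical symmetry. This is the step that protects your microscope day.
4. Look at raw micrographs and reference-free classes, and start your tracer only if you see filaments. If there are none, compare wild type frozen at the same concentration in the same buffer. Mass photometry or a concentration series can help separate weak association from grid damage.
5. Treat the sample with S-adenosylmethionine as a separate screen, and check that it stays soluble before freezing. The activator may bring back short filaments or cause precipitation.

The imaging evidence is still thin, and some interface variants do form filaments, so keep your old settings handy.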